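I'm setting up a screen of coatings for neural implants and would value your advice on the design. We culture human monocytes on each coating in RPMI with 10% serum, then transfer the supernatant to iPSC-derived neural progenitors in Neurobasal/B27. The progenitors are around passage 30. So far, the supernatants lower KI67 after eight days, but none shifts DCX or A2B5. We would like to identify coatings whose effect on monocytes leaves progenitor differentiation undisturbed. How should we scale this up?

Before scaling up, establish that a coating could fail this screen. Neurobasal/B27 can keep neural stem cells from showing a differentiation response to monocyte factors, even though proliferation drops. By passages in the twenties, the glial response may vanish and the neuronal one may weaken by roughly a third. Every coating could therefore look harmless.

First, and most importantly, change the recipient cultures. Recover progenitors below passage 10 and divide them between KnockOut DMEM/F-12 with 2% B27 and your present medium. Keep B27 as the supplement, because N2 can be too noisy for screening. Staining for NESTIN, SOX1 or SOX2 will not qualify the older stock, as these can outlast responsiveness.

Second, replace the conditioning medium. RPMI with 10% serum can suppress differentiation without ever meeting a monocyte. Seed one million monocytes per millilitre in serum-free StemPro neural medium, collect after 48 hours, and measure viability on each surface. Avoid Neurobasal/B27 here, since monocytes survive less well in it.

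Third, pilot an uncoated surface and a few coatings. Split each supernatant between both recipient media at 5%, 12.5% and 25% for eight days. Pair every dose with cell-free medium incubated on the same surface, and give separate wells an established differentiation inducer.

Fourth, count all three markers and, for each surface and marker, fit: percent positive ~ conditioning × basal medium × dose + (1 | experiment). Include donor effects, plus conditioning × passage if you carry the older cells along. Examine the interactions, then choose a base with a clear inducer response and tight replicates.

Call a coating inactive on these markers only when young cells remain unchanged across media with working positive controls. Label your existing results with their medium and passage, noting possible masking.

This advice rests on exploratory work with one embryonic-derived line, so your pilot must confirm it for iPSC progenitors. Early markers cannot establish mature fate or behaviour around an implant.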